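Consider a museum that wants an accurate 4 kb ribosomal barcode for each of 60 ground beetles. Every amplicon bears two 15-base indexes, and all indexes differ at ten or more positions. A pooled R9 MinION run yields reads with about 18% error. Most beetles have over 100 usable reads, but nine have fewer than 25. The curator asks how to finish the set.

Obtain the missing depth by sequencing more, and keep both indexes within two edits. Four edits would recover extra reads, but noisy indexes get confused even at this spacing, and the resulting mixtures can make consensus errors about ten times as common. Try three edits for the nine sparse beetles, and rerun any still under 30 filtered reads, aiming for 100 or more. These figures are starting points. Check for other beetles' reads in each set, and repeatedly subsample well-covered specimens, scoring their consensuses against independent references to see where improvement stops.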